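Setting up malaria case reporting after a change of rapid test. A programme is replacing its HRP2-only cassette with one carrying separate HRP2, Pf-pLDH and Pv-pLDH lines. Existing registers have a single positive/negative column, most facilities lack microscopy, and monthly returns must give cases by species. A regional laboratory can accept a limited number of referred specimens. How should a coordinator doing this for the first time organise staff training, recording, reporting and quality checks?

Change the register first, because one column can't give species. Record control, HRP2, Pf-pLDH and Pv-pLDH separately, plus interpretation and treatment. Ruled-in columns will do until reprinting.

HRP2, with or without Pf-pLDH, means falciparum, Pv alone means vivax, and Pv with either Pf line means mixed. Code Pf-pLDH alone as "malaria, species unresolved", outside falciparum totals, because malariae and ovale can give that pattern on the Bioline P.f/P.f/P.v. This may not hold for every setting or brand, so check yours through referrals. No control line means repeat. Report these categories monthly with totals tested, negatives and invalids. The test cannot identify malariae or ovale.

Give half a day's practical training, covering timed reading, faint lines and vivax treatment, with a photo test. Pilot in a few facilities for a month, then supervise quarterly, checking technique, storage and registers against returns.

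Reserve referrals for species PCR on unresolved cases, plus a small random sample of others. Collect dried blood spots, then treat without waiting, covering falciparum if unresolved. Recall confirmed ovale patients for relapse prevention.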